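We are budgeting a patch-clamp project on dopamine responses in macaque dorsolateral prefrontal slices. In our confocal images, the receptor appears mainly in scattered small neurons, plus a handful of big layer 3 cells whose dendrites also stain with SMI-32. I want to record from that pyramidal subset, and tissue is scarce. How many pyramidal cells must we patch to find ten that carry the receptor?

Most people would divide ten by the fraction of SMI-32 cells carrying the receptor. But that handful could consist entirely of large multipolar interneurons, leaving you hunting a pyramidal subset that does not exist.

Spend fixed tissue first. Reconstruct the big cells, checking for a pyramidal body and a main apical trunk running toward the pia. Next, see whether your unchanged receptor stain overlaps neurogranin in that area. If both hold, budget from the confirmed pyramidal fraction. If both fail, redesign around probable interneurons. Meanwhile, keep "putative pyramidal cells" out of the proposal.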